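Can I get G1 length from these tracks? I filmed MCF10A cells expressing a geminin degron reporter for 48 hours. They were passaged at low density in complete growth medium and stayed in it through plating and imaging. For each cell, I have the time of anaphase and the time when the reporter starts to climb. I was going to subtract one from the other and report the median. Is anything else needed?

Hastily adding an hour for replication to begin would overstate your G1 lengths by that hour. Such an offset belongs to the first cycle after mitogen starvation, when MCF10A cells turn on the reporter before EdU incorporation becomes detectable. Yours have been growing in complete medium all along, so reporter onset and the start of replication roughly coincide.

Go ahead and calculate G1 length as onset time minus anaphase time, then take the median. Use one onset rule for all tracks, and mention in your methods that onset served as the marker of S-phase entry.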